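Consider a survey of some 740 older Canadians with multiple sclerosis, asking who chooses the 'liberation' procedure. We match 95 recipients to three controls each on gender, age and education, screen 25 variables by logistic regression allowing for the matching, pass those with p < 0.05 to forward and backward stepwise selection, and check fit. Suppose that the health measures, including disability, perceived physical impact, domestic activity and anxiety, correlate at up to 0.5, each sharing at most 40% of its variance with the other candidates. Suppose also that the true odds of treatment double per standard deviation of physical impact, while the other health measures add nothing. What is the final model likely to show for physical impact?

The main thing that could displace physical impact is its overlap with the other health measures, so consider what each step does to it. Matching removes variation associated with gender, age and education, which costs a little precision but adds no bias when the analysis allows for it. With 95 matched sets, the standard error should be roughly 0.13 per standard deviation, against a true log odds ratio of 0.69. That is about five standard errors, so it will almost certainly pass screening.

Screening will probably also admit disability or domestic activity, since a correlation of 0.5 lends them an apparent odds ratio of roughly 1.4. Joint fitting removes that borrowed association. With at most 40% shared variance, the variance inflation factor is at most 1.67, widening the standard error by about 30% and leaving physical impact around four standard errors from zero. Shared variance would need to approach 80 to 90% to make losing it a serious prospect.

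Stepwise selection can also exaggerate coefficients, but mainly those that barely qualify. It may retain a spurious variable or two among 25 candidates, while doing little to an effect this strong.

Your final model should retain physical impact under both forward and backward selection, with an odds ratio near 2 per standard deviation and a 95% interval of roughly 1.5 to 2.7. Most or all of the other health measures should drop out.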